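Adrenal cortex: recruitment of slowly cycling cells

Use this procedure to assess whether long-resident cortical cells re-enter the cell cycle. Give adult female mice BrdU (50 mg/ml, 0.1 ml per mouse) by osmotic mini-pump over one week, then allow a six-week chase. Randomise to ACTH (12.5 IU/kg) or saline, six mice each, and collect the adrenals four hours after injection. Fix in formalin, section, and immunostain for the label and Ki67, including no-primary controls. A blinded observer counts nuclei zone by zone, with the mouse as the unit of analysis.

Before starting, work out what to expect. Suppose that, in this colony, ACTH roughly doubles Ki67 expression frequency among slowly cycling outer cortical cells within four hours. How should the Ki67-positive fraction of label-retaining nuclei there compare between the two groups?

I start from where label retention works best, in rapidly renewing epithelia, where most cells dilute the label or are shed and leave the slow cyclers marked. The adrenal cortex renews more slowly, so after six weeks I expect some labelled nuclei to belong to cells that divided once and stopped, including vascular and stromal cells. Would that spoil the comparison? Cells that never express Ki67 enlarge the denominator in both groups, lowering both percentages while preserving their ratio. To hide a doubling, unresponsive bystanders would have to supply most of the double-positive nuclei, which seems unlikely for largely quiescent cells. Inward displacement also removes many differentiated descendants from the outer zone, and four hours is too short for ACTH to change the labelled population appreciably through division or migration.

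I also wonder whether BrdU leaves cells able to respond, since heavy incorporation can cause arrest or senescence. The pump delivers 5 mg over a week, or roughly 30 mg/kg per day for a 25 g mouse. That is a modest labelling dose, followed by a long recovery, and both groups receive it. If it permanently arrested some cells, they would simply join the silent denominator. Erasing the difference would require near-complete arrest, or a selective loss of ACTH responsiveness in cells that otherwise still cycle, and I see little reason to expect either at this exposure. The readout is also Ki67 expression, so cells need not complete a division, and the supposition already grants that it rises within four hours.

I therefore expect the Ki67-positive fraction of label-retaining outer cortical nuclei to be roughly twice as high with ACTH as with saline, although both fractions may be small. That would support recruitment of long-resident cells into the cycle, without by itself identifying them as stem cells.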